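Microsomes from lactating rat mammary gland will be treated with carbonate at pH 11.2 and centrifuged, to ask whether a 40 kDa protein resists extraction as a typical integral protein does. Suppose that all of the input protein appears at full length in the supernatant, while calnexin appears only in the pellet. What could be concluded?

Model answer: One might fear that the spin left membranes in suspension, but the membrane protein calnexin pelleted completely.

The assay defines membership by what stays behind, which is risky wherever loose material can linger. Unattached bacteria in a gently perfused chamber, for instance, get counted as biofilm. In casein-filled organelles, carbonate similarly leaves some luminal protein with the membranes, and it may well do so here.

However, that error needs a retained signal to act on, and this protein has none. Incomplete extraction cannot produce complete release. The protein is therefore carbonate-extractable, behaving as a soluble or peripheral protein, although the test cannot say which. The usual reading stands, and no second extraction is needed.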